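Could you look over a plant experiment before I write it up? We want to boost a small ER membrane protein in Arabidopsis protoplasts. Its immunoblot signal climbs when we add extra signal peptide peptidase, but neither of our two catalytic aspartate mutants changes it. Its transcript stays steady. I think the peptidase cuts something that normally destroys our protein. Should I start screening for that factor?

Hold off on the screen. Your peptidase might protect the protein simply by gripping it through those aspartates, and both mutants would then fail even though cleavage was irrelevant. Evidence for this is sparse, but it is easy to test.

Alter the PAL motif instead, choosing a variant with normal abundance and location that leaves a known substrate uncut. Repeat your blot and co-immunoprecipitate every variant, correcting for target recovery. If the PAL variant still boosts your protein, cleavage isn't needed. Screen if all inactive variants bind without boosting. Losing both properties leaves you undecided.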